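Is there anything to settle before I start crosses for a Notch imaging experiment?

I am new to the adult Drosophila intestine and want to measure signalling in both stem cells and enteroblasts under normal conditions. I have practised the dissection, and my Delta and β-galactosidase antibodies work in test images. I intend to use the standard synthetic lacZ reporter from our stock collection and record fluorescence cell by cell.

Settle the reporter first, because no analysis can restore a signal it never produced. The standard Su(H)GBE-lacZ line makes stem cells look inactive even though they have a little Notch signalling. Ask for E(spl)mβ-lacZ, which usually picks up that baseline as well as the strong enteroblast response.

Build two controls into your crosses. Animals lacking the reporter define staining background. Reporter animals with Dl-Gal4, temperature-sensitive Gal80 and Notch RNAi test whether the dim signal depends on Notch. Transfer adults from 18°C to 29°C for at most a week, alongside controls matched for temperature and reporter dosage. Depleted stem cells should fade almost to background.

Identify stem cells by small size and Delta, and enteroblasts as neighbouring progenitors without Delta. In unsaturated stacks, average the signal within eroded three-dimensional outlines, then subtract the median of equivalent reporter-free cells. Keep the values continuous, and inspect stem cells lacking bright neighbours to exclude spillover.

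The supporting evidence is only qualitative, so try these controls on a small batch before scaling up.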